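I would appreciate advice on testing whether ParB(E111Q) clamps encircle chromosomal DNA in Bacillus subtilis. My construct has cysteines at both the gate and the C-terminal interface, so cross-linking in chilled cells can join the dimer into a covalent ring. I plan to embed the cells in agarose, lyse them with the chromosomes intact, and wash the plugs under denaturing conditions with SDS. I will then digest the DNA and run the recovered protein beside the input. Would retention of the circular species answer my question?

Yes, it would, and your design can stay as it is. Cross-linking in chilled B. subtilis misleads when the gate dimer fraction of a whole-cell sample is taken as loading. Hydrolysis mutants such as yours give strong dimers even without strong parS sites, so a band alone doesn't place the clamp on DNA.

Your denaturing wash supplies that missing information. SDS disrupts ordinary protein-DNA contacts, and clamps that contain no DNA wash out, however efficiently they were cross-linked. A covalent ring threaded onto an intact chromosome stays behind. You are reading retention, which depends directly on the arrangement you want to test.

Cross-link, embed and wash as planned, handling the plugs gently to keep the DNA intact. Release the retained material by digestion and compare it with the input. The usual checks apply: monomers and singly linked dimers should wash away, and digesting the DNA before washing should remove the rings too.

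If the circular species is selectively retained, conclude that those E111Q clamps encircled chromosomal DNA.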